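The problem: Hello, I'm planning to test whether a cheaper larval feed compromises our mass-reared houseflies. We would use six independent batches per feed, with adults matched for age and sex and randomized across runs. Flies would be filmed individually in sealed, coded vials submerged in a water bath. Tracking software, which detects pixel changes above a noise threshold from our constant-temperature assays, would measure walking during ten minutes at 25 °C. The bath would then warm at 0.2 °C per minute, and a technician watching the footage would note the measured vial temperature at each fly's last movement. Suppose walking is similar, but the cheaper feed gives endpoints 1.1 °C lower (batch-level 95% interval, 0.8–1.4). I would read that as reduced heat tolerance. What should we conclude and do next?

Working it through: Your reading depends on last movement meaning the same thing in both groups, so that is where I would look for trouble. A cheaper feed could produce smaller flies, which change fewer pixels, and a threshold set at constant temperature could miss their final twitches in a warming bath. However, your software only measures walking at 25 °C, under the conditions it was set up for. A technician scores the endpoint from coded vials, so neither that threshold nor knowledge of the feed explains the gap.

Could the flies simply be sluggish and stop moving while still able to? Similar baseline walking argues against that. Rising heat also normally provokes vigorous activity followed by collapse, making last movement a reasonable marker of failure. Thermal lag is no better an explanation. You measure vial temperature, and at 0.2 °C per minute a 1.1 °C gap represents five and a half minutes, far longer than any plausible difference in equilibration between houseflies.

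The slow ramp does mean perhaps a hundred minutes sealed in without food or water. A single fly in an ordinary air-filled vial should have enough oxygen, and sealing limits drying. Smaller reserves or body size might contribute to earlier collapse, but those would be ways in which the feed reduces tolerance, so they would not overturn your conclusion. Finally, a bad batch or an odd run is unlikely to be responsible, given six independent batches per feed, randomization and an interval calculated at batch level.

None of these alternatives holds up well, and I would be fairly confident in your interpretation. Conclude that the cheaper feed lowers heat tolerance on this ramp, with movement ceasing about 1.1 °C earlier, plausibly 0.8 to 1.4, and no evident change in walking at 25 °C. Run the experiment as designed. If that is the result, report it as a real cost of the cheaper feed, and keep the current feed wherever your flies need to withstand heat.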